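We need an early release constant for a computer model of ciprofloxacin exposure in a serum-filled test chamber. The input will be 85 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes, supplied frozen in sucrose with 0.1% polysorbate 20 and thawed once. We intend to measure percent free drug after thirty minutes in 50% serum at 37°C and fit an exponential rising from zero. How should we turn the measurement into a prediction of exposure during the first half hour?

The curve needs a measured starting point. Freezing with this much polysorbate 20 frees about a fifth of the drug, while the encapsulated remainder releases at roughly half the unfrozen rate. Forcing the curve through zero inflates the constant and misses the immediate exposure.

Measure percent free drug in the thawed sample at zero minutes, R0, as well as at thirty, R30. The encapsulated pool starts at 100 − R0. If a fraction q of it escapes, mass balance gives

R30 = R0 + q × (100 − R0),

so the percentage of that pool released is

100q = 100 × (R30 − R0)/(100 − R0).

Now assume first-order release over this interval. This is a modeling assumption, which the mass balance does not establish. It gives 1 − q = exp(−30k), so k = −ln(1 − q)/30 per minute, and

R(t) = R0 + (100 − R0) × (1 − exp(−kt)).

Enter R0 percent of the dose as immediately free, apply k only to the remainder, and integrate the resulting free concentration over the thirty minutes to obtain exposure.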